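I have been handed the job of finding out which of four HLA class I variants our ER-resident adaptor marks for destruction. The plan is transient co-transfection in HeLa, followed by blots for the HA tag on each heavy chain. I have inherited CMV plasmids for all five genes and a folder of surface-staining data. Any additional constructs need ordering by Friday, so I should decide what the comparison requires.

I should order the heavy chains under SFFV U3 and leave only the adaptor under CMV. With strong expression, even a bound, sensitive variant could look resistant, probably because the cell runs short of disposal capacity. More adaptor would not cure that.

I'll settle substrate dose first, trying 50 to 500 ng per six-well dish position at fixed total DNA and taking the least I can measure reliably. Adaptor dose comes second, and I must avoid an excess that erases differences between variants.

I also need an unrelated HA-tagged protein in the same vector. Dividing each variant's plus-adaptor/minus-adaptor ratio by that protein's ratio gives my fraction remaining. If lowering substrate lowers this number, I'll go down until it plateaus. That check matters because the promoter evidence is narrow and qualitative.

I won't call anything resistant without a known sensitive substrate alongside it. Surface staining can miss destruction of new chains, so I'll confirm with a chase. The inherited heavy-chain plasmids can serve for pull-downs.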